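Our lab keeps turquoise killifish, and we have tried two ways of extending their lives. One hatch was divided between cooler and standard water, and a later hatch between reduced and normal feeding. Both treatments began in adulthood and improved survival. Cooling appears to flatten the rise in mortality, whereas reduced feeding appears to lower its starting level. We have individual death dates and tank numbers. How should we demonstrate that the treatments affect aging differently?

Each treatment has been tried in only one hatch, and two hatches given the same treatment might differ just as much. Gompertz baseline (a) and slope (b) compensate for one another. Additional early losses among treated fish flatten the fitted slope, while unusually few steepen it. The apparent mode of action can therefore switch even when the survival gain repeats. Resampling tanks cannot reveal this.

The essential step is to repeat both treatments in independent hatches, each with concurrent controls. Fit h(t) = a·exp(bt) hatch by hatch, timing from treatment onset and letting both parameters vary by arm. For each treatment, divide the difference between two hatches' slope effects by √(SE₁² + SE₂²) to get a z score, and do likewise for log baseline. Look for agreement in sign and magnitude, since a nonsignificant z may merely reflect imprecision. Saying that feeding leaves the slope alone also requires narrow intervals around zero.

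Meanwhile, publish hazard ratios and survival curves without assigning categories. This caution rests on sparse mouse evidence, so let your own hatches show how stable killifish estimates are.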